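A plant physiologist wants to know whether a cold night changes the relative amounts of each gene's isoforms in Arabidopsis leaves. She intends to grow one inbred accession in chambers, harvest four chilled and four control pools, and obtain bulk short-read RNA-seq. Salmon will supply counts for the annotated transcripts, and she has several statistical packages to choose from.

**1. How do these counts arise, and how should she prepare them?**

Salmon shares ambiguous reads among compatible isoforms, which adds variance. She should draw 100 Gibbs resamples per sample, import them with catchSalmon, and divide out the quantification overdispersion with `catch$counts / catch$annotation$Overdispersion`. Filtering and normalization follow.

**2. Can that table go into any usage test?**

No. In mouse simulations, division brings DEXSeq's gene-level false discovery rate (FDR) under control, does little for DRIMSeq's excessive FDR, and makes satuRn rank worse. If she uses satuRn, it needs raw estimates. Running edgeR's glmQLFit and diffSplice on divided counts gives the best ranking with controlled FDR, although division's own contribution hasn't been pinned down.

**3. What should she use for Arabidopsis?**

She can expect a similar pattern, but plants need checking, and labs' results disagree. She should simulate several sets of reads with known switches, copying her annotation, variability and replication, and try both inputs. She should use edgeR on divided counts unless another option controls FDR better or finds clearly more switches while controlling it.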